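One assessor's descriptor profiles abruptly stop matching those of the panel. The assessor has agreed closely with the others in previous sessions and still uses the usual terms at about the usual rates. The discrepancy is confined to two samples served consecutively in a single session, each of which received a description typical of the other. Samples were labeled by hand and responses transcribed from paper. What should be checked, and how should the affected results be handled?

The likeliest explanation is that the two samples, or their records, were swapped. A reciprocal mismatch in an otherwise reliable assessor gives no reason for retraining or removal.

Check these possibilities, starting with the paper ballots because that takes only minutes:

1. The samples were mislabeled or served in reverse order. Compare the ballot codes with the serving plan, preparation sheet and any surviving containers, looking for ambiguous handwriting. Leftovers may identify what was actually served. Check the other assessors too, since cups may have been exchanged between trays.
2. The responses were transcribed under the wrong products. Have a second person compare the ballots with the data file and verify the code key. If the paper is right and the file is wrong, correct the entry.
3. The assessor tasted out of order or used the wrong ballot. Check page order and any codes they wrote down, and ask neutrally what they remember.

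If records or physical evidence establish the swap, reassign the responses. Preserve the original data and record the change, evidence, date and person responsible.

If the only evidence is that the profiles fit better when exchanged, do not exchange them, because that manufactures agreement. Flag both as having uncertain sample identity, treat them as missing, and keep the assessor's other results. A mixed model can accommodate the gaps. If your procedure permits exclusion only for documented errors, retain them with the flag instead. Either way, run the analysis with and without them, report any changed conclusion, and leave the incident out of the assessor's performance score.

If the result matters and product remains, serve both again blind under fresh codes, ideally in duplicate. Normal profiles would support a one-off mix-up, but should be recorded as new observations.

For future sessions, use printed three-digit labels, have a second person check the trays, and ask assessors to copy each cup's code onto the ballot before tasting.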